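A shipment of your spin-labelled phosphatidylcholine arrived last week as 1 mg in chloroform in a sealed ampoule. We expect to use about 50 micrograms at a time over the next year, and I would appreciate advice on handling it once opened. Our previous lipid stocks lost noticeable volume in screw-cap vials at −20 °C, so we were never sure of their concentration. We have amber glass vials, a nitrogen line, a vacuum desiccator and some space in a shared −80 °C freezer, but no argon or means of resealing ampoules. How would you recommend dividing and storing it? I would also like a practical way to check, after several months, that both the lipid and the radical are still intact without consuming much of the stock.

I would divide it into twenty single-use 50 µg portions and store them dry at −80 °C, so that evaporation no longer matters.

- Let the ampoule reach room temperature, transfer it with chloroform rinses, and make up to 2.0 mL. Promptly dispense 100 µL per amber vial with a glass syringe.
- Dry under gentle nitrogen, then under vacuum for one to two hours in the dark. Flush with nitrogen, which is adequate, and close with PTFE-lined caps.
- Seal the vials in a bag with desiccant. Warm each fully before opening, and redissolve in a measured volume.

Check one portion now and another after about six months:

- For the radical, dissolve it in 500 µL ethanol, giving roughly 115 µM, and compare the EPR double integral of a capillary sample with a fresh TEMPOL standard in ethanol. Agreement with the initial value within about 10% is reassuring.
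- For the lipid, run 5 to 10 µg on silica TLC in chloroform, methanol and water (65:25:4), staining with primuline or iodine. Expect one spot. Lyso-PC runs lower and free fatty acid higher. EPR alone can miss this hydrolysis.

The rest of each test portion remains usable. If freezer space runs out, dry films under nitrogen at −20 °C are a reasonable fallback.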